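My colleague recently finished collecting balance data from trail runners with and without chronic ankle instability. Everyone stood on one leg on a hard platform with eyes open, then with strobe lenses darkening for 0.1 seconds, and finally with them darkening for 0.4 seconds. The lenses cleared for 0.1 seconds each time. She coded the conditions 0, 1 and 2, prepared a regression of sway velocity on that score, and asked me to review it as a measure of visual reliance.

Fitting a slope across goggle levels is customary, but it assumes that each level delivers more of one disturbance. Here two things change. Using dark / (clear + dark) and 1 / (clear + dark), occlusion rises from 50% to 80% while flicker falls from 5 Hz to 2 Hz.

Healthy runners will probably have reached their plateau at the first setting. Runners with unstable ankles might even peak there, though that possibility is poorly established. A slope across three equally spaced codes gives the middle condition no weight, so it could miss exactly where the groups differ most.

She should refit with setting as a category, using each runner's percent change from eyes-open stance, and test the group-by-setting interaction two-sided. Plots of raw velocity within each group will show whether the final condition produced any more sway.

The fixed order remains a limitation, since any late improvement could reflect practice. She should examine repeated attempts and run counterbalanced sessions before attributing a decline to the goggles.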